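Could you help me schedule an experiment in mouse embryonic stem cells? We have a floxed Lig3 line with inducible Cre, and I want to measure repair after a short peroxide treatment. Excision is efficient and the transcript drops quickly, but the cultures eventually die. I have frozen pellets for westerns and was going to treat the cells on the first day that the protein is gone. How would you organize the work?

I would choose the day by measuring ligation. In chicken DT40 cells, extract activity collapses two to three days after LIG3 deletion, whereas the band outlasts the onset of apoptosis around day 4. Waiting for yours to vanish could leave you treating dying cells. Experience elsewhere is mixed, so establish your own timing.

First, collect induced and untreated cells daily, scoring apoptosis each time. Freeze and thaw three times in hypotonic buffer, extract with 500 mM KCl, clarify, and dialyze.

Next, give 0.5 to 2 µg of extract an hour at 25°C with 50 ng of sticky-ended linear plasmid, in buffer containing 10 mM MgCl2 and 1 mM ATP. Deproteinize, run a gel, and divide joined products by products plus remaining linear DNA. Read residual activity from dilutions of untreated extract.

In DT40 this mainly measures LIG3 without immunoprecipitation. For mouse cells, check that with extracts deficient in LIG1 and LIG4. Also confirm that tenfold more depleted extract stays inactive and that purified LIG3 restores joining.

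Then apply peroxide when activity has reached its floor and apoptosis is still low, even if the blot remains positive.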